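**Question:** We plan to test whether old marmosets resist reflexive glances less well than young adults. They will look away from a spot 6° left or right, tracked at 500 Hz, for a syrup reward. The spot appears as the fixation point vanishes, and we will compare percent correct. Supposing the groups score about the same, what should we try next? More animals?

**Best answer:** Your animals choose when to respond, and your score pools all their choices. Whenever success depends on time taken, a slower system can match a faster one by waiting, and extra subjects won't expose that.

Here, old marmosets might need longer to overcome the spot's pull, yet also move later. You would conclude that age makes no difference. In macaque gap tasks and urgent human tasks, capture peaks in saccades launched about 100 ms after the cue, whereas unhurried people often err at 160–250 ms. Results are mixed between labs, so in marmosets this is a suspicion to check.

Percent correct blends capture, lapses and timing, so try separating them. Make fixation offset the go signal, permit movement from then on, and flash the spot after an unpredictable gap. Start with the macaque mixture of overlap, zero-gap, 100 ms and occasional 200 ms gaps, adjusting until cue-to-saccade times cover 0–300 ms. Keep the fast guesses. With several thousand trials per animal, plot accuracy against that time and look for a dip below chance. Compare when the curves climb to 75% correct, and estimate lapses only where each group's curve has flattened.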